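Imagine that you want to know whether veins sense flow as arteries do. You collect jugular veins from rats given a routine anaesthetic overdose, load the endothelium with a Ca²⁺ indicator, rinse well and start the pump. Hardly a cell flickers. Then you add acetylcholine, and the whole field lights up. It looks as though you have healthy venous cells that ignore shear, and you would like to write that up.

First, ask what killed the rats. In carotids, certain pentobarbital products, such as Pentoject but not Euthatal, can shut down flow signalling despite rinsing, while sparing the response to acetylcholine. Your bright field therefore cannot exclude a drug effect. Whether veins suffer likewise is not established, so find out. Verify your perfusion, then repeat the experiment in a few rats killed by an approved CO₂ procedure. If flow responses appear, the overdose is implicated. Keep CO₂ as your default, and accept a barbiturate only once that exact product matches it under flow.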